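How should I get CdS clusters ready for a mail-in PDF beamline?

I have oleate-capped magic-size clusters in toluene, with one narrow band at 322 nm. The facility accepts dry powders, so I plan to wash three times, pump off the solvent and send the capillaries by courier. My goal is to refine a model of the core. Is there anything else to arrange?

Total scattering records every particle in the capillary, including any created during washing. Oleate clusters can partly become conventional quantum dots at that stage, pushing your refinement toward an oversized, overly ordered core. Remake them using cadmium phenylacetate. Then arrange temperature control for drying, transit and collection, since the dry 322 nm isomer can become the 311 nm one at 15 °C. Cold packs could therefore change your sample. Experience with this ligand varies between groups, so rehearse the workup and journey on a portion, checking for peak movement or added long-wavelength absorption.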